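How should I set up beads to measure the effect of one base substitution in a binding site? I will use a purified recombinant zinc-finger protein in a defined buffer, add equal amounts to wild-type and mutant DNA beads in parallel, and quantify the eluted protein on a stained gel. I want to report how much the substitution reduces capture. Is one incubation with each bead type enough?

Give both bead types identical portions of the same protein dilution, side by side, just as you propose. Equal input is what lets you attribute a difference in capture to the substitution.

Parallel pull-downs can cause trouble when you are hunting an unknown factor in an extract. There, background proteins can hide it, and a little binding to mutant beads can get it deleted during subtraction. Moving each supernatant to the opposite beads is then worth a trial. Your protein, however, is purified, so there is no list to sort, and its residual binding to the mutant is the very thing you want to measure. Passing it over wild-type beads first would reduce the input to the mutant beads and exaggerate the mutation's effect.

1. Couple equal amounts of the two DNAs, matched in length, to equal volumes of beads. Measure the uncoupled DNA to check that loading is similar.

2. Prepare beads without DNA as a blank for protein sticking to the support.

3. Add the same protein input to each bead type, using several concentrations. Saturating the sites can conceal a difference between them.

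4. Incubate under the same salt and temperature conditions until capture stops increasing.

5. Wash briefly and identically, since weaker complexes can dissociate during washing, and elute in equal volumes.

6. Run the eluates beside known amounts of input protein, staying within the linear range of the stain.

7. Subtract the blank from each signal and divide mutant capture by wild-type capture at each concentration. One minus that ratio is the fractional loss of capture. Repeat with independently prepared binding reactions to estimate the spread.

Report the result as relative capture under your stated binding and wash conditions. Go ahead with the single parallel pull-down, and keep the mutant signal as your measurement.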